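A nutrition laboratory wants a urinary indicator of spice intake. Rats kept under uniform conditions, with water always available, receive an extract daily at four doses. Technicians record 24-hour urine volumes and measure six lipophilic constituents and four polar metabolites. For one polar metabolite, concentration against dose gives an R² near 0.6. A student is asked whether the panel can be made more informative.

**Question 1. What could happen if she multiplies every concentration by urine volume?**

Most of the dose relationships could weaken. Uniform conditions and daylong sampling probably remove much of the dilution beforehand, and incomplete collection makes volume noisy. The lipophilic constituents are especially vulnerable because their concentrations may scarcely depend on flow.

**Question 2. Does the polar metabolite's unexplained 40 percent point to dilution?**

It does not. Absorption, metabolism, assay recovery and flattening at high doses can all contribute. Polarity makes a benefit more plausible, but she should anticipate a few hundredths of extra R² at best, and possibly a decline. This guide has little evidence behind it and does not cover spot samples or altered kidney function.

**Question 3. How should she decide for each analyte?**

After checking whether volume tracks dose, she subtracts dose-group means from log concentration and log volume, obtaining c and v. Conversion changes residual variance by Var(v) + 2Cov(c,v), which is negative only when the slope of c on v is below −0.5. She retains concentration unless resampling rats within groups also supports a clear R² gain.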